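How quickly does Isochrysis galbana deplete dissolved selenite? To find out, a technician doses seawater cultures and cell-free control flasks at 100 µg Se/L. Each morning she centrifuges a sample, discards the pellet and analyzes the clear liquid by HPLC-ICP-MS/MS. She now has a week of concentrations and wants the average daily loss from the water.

These readings come from selenite left dissolved after the cells are spun out.

**1. When would cells need phosphate washes?**

They need them when pellet extracts are used to measure intracellular selenite, because saline can leave surface-bound selenite that gets counted as internal.

**2. Does that affect her samples?**

It does not. She discards the pellets, and selenite has left the water whether it was adsorbed or absorbed.

**3. How should she proceed?**

She should divide the concentration drop by the elapsed days and subtract the corresponding loss in the controls, as usual.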